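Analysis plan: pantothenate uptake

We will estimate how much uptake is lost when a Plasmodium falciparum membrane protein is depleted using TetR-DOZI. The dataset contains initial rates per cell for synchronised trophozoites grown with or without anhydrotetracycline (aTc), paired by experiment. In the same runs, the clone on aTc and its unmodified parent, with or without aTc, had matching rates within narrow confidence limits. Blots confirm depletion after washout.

The primary analysis will be the ordinary paired comparison of the clone with and without aTc. That comparison misleads when a tag, drug selection or incomplete restoration of translation has already lowered transport in the aTc arm, because the shared loss divides out. Here the clone on aTc transports at the parental rate, so it is a sound reference. The parental measurements also show that aTc itself does not alter uptake.

For each independent experiment, we will calculate W = rate without aTc / rate with aTc. We will average the logarithms of these ratios, construct a 95% t interval, and transform the mean and limits back. The percentage of uptake lost will be reported as 100 × (1 − W), with no baseline adjustment.

An interval wholly below one will support a contribution of the protein to uptake. A narrow interval around one will mean that transport stays approximately normal at this depth of depletion. In that event, the remaining protein may suffice, or the protein may be redundant or uninvolved.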